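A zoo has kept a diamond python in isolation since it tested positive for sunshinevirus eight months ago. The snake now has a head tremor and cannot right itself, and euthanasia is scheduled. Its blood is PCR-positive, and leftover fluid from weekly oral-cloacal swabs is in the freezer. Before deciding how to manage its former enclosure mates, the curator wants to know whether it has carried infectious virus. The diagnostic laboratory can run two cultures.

**1. Which two specimens should be cultured, and why is brain a poor choice?**

Culture the swab with the highest qPCR load first, and pooled liver and kidney second. The tremor points to the brain, but in pythons infected for months, brain can be consistently damaged and still yield no virus. Lung can fail too, even when it contains inclusions. The reason is untested, although some brain damage may be immune-mediated. Shedding continues for months, so serial swabs let you choose an especially good day.

**2. How should the work be done?**

Keep collecting combined oral-cloacal swabs into buffered saline, taking several before euthanasia and freezing a portion of each. Rank all of them by qPCR. Include the oldest, because loads fluctuate and tend to be lower after roughly seven months. Take the highest, since no threshold for success is known. Vortex and clarify its fluid, then pass it through a 0.45 µm filter. At necropsy, pool, homogenise and clarify liver and kidney, freeze spare tissue, and fix brain and lung for histology.

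Inoculate the two preparations onto separate viper heart cell cultures in medium containing antibacterial and antifungal agents. Run samples from uninfected snakes alongside. Passage about weekly, look for syncytia, and confirm by qPCR of the supernatant.

**3. What can the curator conclude from the results?**

A positive swab culture shows that the snake was shedding infectious virus on that date, although it does not place virus in the brain lesions. Negative tissues do not exclude infection, and if both cultures fail, the next attempt should use another high-load swab. The specimen ranking rests on limited evidence from carpet pythons, and part of the swab's advantage comes from being selected from many dates. The zoo should record which specimens succeed to check that it holds for its own snakes.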